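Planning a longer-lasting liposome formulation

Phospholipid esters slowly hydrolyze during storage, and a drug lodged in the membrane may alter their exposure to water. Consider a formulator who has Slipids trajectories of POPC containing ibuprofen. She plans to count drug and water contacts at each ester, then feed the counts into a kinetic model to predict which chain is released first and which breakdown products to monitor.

Such a prediction can be no better than the relative placement of the esters. Original Slipids buries the sn-1 ester more deeply, as structural reasoning suggests it should. The 2020 revision places the pair side by side and has approximately quadruple the sn-1 order error. Because it also improves headgroup and glycerol order and preserves area per lipid, routine validation makes it look attractive.

Validate the ester region before counting contacts.

1. Simulate the lipid alone with each version under the same conditions.
2. Find each ester's mean distance from the bilayer center. Accept the geometry when the sn-2 distance exceeds the sn-1 distance beyond the uncertainty from block averaging.
3. Compute S = ⟨3cos²θ − 1⟩/2 for individual C–H bonds at angle θ to the normal, and report the mean absolute departure from NMR for each chain.
4. Examine sn-1 C2 and C3. Two hydrogens on one carbon separated by more than 0.02 indicate spurious splitting.

These criteria ordinarily select the original, whose weakness is glycerol detail. Support is limited to solute-free POPC near 300 K. Repeat the checks at the temperature being modeled, and pass counts from both versions through the kinetic model to see whether its prediction survives.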